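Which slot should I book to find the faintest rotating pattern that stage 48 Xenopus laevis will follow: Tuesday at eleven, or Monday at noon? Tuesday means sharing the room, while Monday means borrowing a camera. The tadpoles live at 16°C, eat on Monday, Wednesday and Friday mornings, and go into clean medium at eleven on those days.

Your threshold depends on subjects acting on what they detect. When a measurement adds such a hurdle, failing it looks like having no activity at all. Some working enzymes give nothing in isotope exchange, for instance, probably because that assay also asks them to catalyse the backward reaction.

Your hurdle is swimming. Just after Monday's meal, many tadpoles will probably stay still, and you could call a visible pattern too faint.

Book Tuesday, which gives the recommended 24 hours without food before pattern following. Feeding beforehand is the rule for avoidance training, and doesn't apply here. Keep the dishes free of food, and feed immediately afterward. The timing comes from experience alone, so first confirm with a bold pattern that most animals swim and look healthy.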